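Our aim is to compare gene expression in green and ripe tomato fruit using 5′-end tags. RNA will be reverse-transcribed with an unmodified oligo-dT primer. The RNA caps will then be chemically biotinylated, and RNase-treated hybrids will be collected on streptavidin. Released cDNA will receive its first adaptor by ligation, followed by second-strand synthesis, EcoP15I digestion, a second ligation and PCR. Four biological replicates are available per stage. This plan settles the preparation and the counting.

The oligo-dT primer will remain unmodified. Adding 5′ biotin-TEG to it is useful in template-switching libraries, where a plain primer can give rise to byproducts that include its sequence. The suspected, unproven route is a switch from the copied primer onto a biotinylated switching oligo, which supplies both a capture label and a PCR handle.

Here the first adaptor is ligated and there is no switching oligo, so that route is absent. Moreover, cap capture is what selects our 5′ ends. A biotinylated primer would let incomplete cDNAs bind the beads and undermine that selection.

We will proceed with the standard analysis:

1. We will check read quality, trim adaptors and map tags to the tomato genome.
2. We will assign tags by strand, widening poorly annotated genes to include their peaks without entering neighbors on that strand.
3. We will report each gene's share of mapped tags multiplied by one million, with no adjustment for length.
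4. We will test stage differences using replicate raw counts and check selected fold changes by qRT-PCR.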